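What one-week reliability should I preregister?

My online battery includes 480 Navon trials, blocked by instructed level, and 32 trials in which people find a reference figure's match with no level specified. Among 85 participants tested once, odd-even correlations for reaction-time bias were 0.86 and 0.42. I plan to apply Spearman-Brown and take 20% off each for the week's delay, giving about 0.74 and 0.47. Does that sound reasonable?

Best answer: Your order is probably backwards, because the tasks need different discounts. Retest approximately equals corrected reliability multiplied by the stability of the underlying bias. With instructed levels, expect to lose half or more, regardless of length, so preregister 0.3-0.4. Undirected matching appears to lose little, making 0.6-0.7 plausible even for reaction times. Your corrected 0.59 doesn't forbid this, since it is a very loose estimate from halves with eight trials per median at best. The matching forecast has little evidence behind it, so mark it provisional until your second session.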